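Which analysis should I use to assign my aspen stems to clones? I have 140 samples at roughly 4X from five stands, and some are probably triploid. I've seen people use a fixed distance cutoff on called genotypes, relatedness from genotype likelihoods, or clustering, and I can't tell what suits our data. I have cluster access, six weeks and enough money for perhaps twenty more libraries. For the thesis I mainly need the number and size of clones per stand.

I'd use pairwise distances from single-read sampling, then cluster with a cutoff calibrated on replicates. Sampling one read per site avoids both unreliable 4X genotype calls and assumptions about ploidy.

In ANGSD, use -doIBS 1 with -makeMatrix 1, base quality 20, mapping quality 30 and minor allele frequency above 0.05. Keep sites covered in at least 80% of samples, excluding repeats and those above twice the median depth. Cluster by average linkage and cut in the gap above the replicate distances. Clonemates won't score zero, and more heterozygous clones, often triploids, will have a higher baseline.

Spend about twelve libraries now on independent re-extractions covering all five stands, including suspected triploids and poor samples. Keep eight for failures and ambiguous stems. If a group just misses the cutoff, replicate one or two of its own stems at 4X before splitting it, since background error may differ between genotypes even at the same ploidy. Once clones are assigned, pool their reads to check ploidy: heterozygous allele fractions peak near one half in diploids, and one third and two thirds in triploids. Singletons may need deeper sequencing or flow cytometry.

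Likelihood-based relatedness in ngsRelate is a good second check for separating diploid siblings from clonemates. A cutoff on called genotypes would suit 15X or more.

Report clone counts and stems per clone for each stand, showing how they change across plausible cutoffs. Map the assignments too, since a lone stem far from its clone may be a label swap.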